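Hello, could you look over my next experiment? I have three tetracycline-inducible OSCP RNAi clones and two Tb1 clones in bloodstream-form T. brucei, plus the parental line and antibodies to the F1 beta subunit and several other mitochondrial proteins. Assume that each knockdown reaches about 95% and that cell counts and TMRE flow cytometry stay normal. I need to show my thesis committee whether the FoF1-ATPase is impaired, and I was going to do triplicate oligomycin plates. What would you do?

The detail that matters is normal growth at 95% depletion. Cells in that state have a real deficit, yet their oligomycin IC50 moves only about twofold. With carboxyatractyloside, which stops the ADP/ATP carrier from importing the enzyme's ATP, it moves roughly ten- to seventyfold. Build the experiment around that drug.

First, split each of the five clones and the parental line, and grow one half in 1 µg/ml tetracycline for four days. The parental pair tells you how much apparent shift to expect without RNAi.

Second, seed 500 cells per well in 200 µl across 0.98 to 4000 µM carboxyatractyloside. Keep your triplicates, and give every culture its own drug-free wells.

Third, incubate for 72 hours, add 20 µl of 125 µg/ml resazurin, and read fluorescence after another 24 hours. Normalize to the drug-free wells, fit the curves and divide each uninduced IC50 by its induced counterpart.

Fourth, probe blue native blots with your beta subunit antibody. Look for weaker monomer and dimer bands and more free F1. Blot for the carrier as well, borrowing an antibody if necessary, and expect it to be down by about half.

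Fifth, measure polarization in permeabilized cells, which exposes deficits that TMRE misses. Use 2 ml of assay buffer with 5 µM safranin O and 4 µM digitonin, add 1 mM ATP, then reverse the signal with 10 µg/ml oligomycin. Remember that this response needs both carrier and enzyme.

Your committee will ask what the shift means. A thin reserve of ATPase capacity is the leading explanation for sensitivity to both drugs. For the extra response to carboxyatractyloside there are two contenders, with little to choose between them: the cells have less carrier for the drug to block, or the scarcity of complexes is enough by itself.

Present the shift as evidence of a functional defect, and claim ATPase loss for those clones whose native blots show it.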